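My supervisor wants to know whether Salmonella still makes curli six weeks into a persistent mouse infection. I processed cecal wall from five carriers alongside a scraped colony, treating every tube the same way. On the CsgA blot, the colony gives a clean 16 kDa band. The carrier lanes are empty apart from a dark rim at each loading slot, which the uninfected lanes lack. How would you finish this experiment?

That dark rim may be curli that never depolymerized. Fibers in tissue can survive the single formic acid exposure that dissociates a colony's curli, so don't score these mice yet.

In a hood, disperse SDS-boiled, water-washed pellets from 50 mg of tissue in 500 µL of 90% formic acid. Freeze at −80°C for an hour and lyophilize for 24 hours in acid-safe equipment. Complete three rounds, each with fresh acid.

Reblot with the wells attached, looking for monomer and dimer. Complete release isn't assured, so continue treating anything that stays at the rim.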